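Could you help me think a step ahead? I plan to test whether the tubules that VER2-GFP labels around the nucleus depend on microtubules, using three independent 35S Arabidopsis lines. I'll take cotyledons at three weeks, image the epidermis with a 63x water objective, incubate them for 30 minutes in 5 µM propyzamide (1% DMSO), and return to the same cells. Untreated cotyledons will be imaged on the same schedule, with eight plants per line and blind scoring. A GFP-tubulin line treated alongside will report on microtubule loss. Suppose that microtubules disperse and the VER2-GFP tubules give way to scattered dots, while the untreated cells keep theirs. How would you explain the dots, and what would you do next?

I start with the GFP that was in the tubules. In 30 minutes little should be made or degraded, so it has probably moved. It could stay on membranes that fragment, detach and cluster, or disperse and expose dots that were already there. It could also leave my focal plane as the nucleus shifts, so I'd compare summed fluorescence in whole-cell stacks.

Could the solvent move it? Untreated cotyledons don't control for DMSO or soaking, but either would have to dismantle the tubules to mislead me. Plant cells generally tolerate 1% DMSO for half an hour, so that seems unlikely. Imaging damage is also unlikely, since the untreated cells keep their tubules on the same schedule.

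I'd therefore read the dots as VER2-GFP left in compartments or clusters whose tubular arrangement needs microtubules, although this doesn't show direct binding. Next I'd film the transition and wash out the propyzamide, with a 1% DMSO control alongside, expecting tubules to return as microtubules regrow. I'd then confirm with oryzalin and use red tubulin, ER and endosome markers to identify the tubules and dots.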